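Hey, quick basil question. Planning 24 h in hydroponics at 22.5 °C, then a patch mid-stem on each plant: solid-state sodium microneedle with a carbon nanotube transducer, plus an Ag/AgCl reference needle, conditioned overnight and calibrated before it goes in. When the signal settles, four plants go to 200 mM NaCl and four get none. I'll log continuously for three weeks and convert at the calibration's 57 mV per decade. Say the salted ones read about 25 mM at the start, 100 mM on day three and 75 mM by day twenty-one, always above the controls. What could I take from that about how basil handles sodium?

It helps to turn your numbers back into voltages. The rise from 25 to 100 mM is about 34 mV in three days. The fall to 75 mM is only 7 mV over eighteen days, or 0.4 mV daily.

Drift is unlikely to produce that large early rise only in salted plants. But an implanted sensor and miniature reference can easily drift 0.4 mV daily through leaching, water uptake and fouling, and your initial calibration can't reveal it. Subtracting controls only partly helps, because the salted references experience different chloride levels. The puncture also heals over days, so by week three the needle may be sampling wound tissue with poor contact to the surrounding sap. Either effect could account for the whole decline.

You could conclude that sodium reaches the stem and builds up within days, and probably stays above control levels, although the fourfold figure is approximate. You couldn't take the later fall as evidence of exclusion, redistribution or acclimation, since true sodium might have stayed level or kept rising. To find out, insert freshly calibrated patches at new sites on days three and twenty-one, recalibrate the old ones after removal, and check sap from parallel plants by flame photometry or ICP.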